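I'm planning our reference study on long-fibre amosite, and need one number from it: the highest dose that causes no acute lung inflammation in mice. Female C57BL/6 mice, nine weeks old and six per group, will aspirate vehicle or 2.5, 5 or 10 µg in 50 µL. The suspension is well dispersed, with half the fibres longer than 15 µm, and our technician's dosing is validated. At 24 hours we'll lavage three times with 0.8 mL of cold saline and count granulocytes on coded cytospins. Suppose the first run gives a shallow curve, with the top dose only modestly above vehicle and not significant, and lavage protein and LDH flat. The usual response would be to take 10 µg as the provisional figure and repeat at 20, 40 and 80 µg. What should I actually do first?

A weak response could mean that I gave too little, or that lavage is missing what the fibres did. Poor delivery and clumping are unlikely with validated dosing and a well dispersed suspension, coding deals with counting bias, and 24 hours is a reasonable time to find neutrophils.

Is 10 µg actually a small dose? If I assume a fibre 0.5 µm wide and 20 µm long at 3.4 g/cm³, it weighs about 13 pg, giving roughly 750,000 fibres, half of them too long for a macrophage to enclose easily. A mouse typically has one or two million alveolar macrophages. Even with a severalfold error, I cannot call that burden negligible. The average also hides where they land, since long fibres tend to lodge around terminal bronchioles and alveolar duct bifurcations.

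That matters because lavage pools the whole lung and recovers only cells that come loose. Granulocytes in the interstitium, or in aggregates around lodged fibres, can stay behind. Do flat protein and LDH reassure me? If 1% of the lung leaked at ten times the normal rate, the pooled signal would rise only 9%, easily lost between animals. Both come from the same fluid, so they cannot exclude focal inflammation.

Nor does the lack of significance help much. With six per group, I need a difference of about 1.8 standard deviations for 80% power, so the modest rise could be real. More mice would sharpen the count without revealing retained cells. Going to 20, 40 and 80 µg would probably give a convincing curve, but if 10 µg already inflames the tissue, every new group would lie above the number I need.

I am unsure whether lesions are present, but fairly confident that these data cannot rule them out. I will withhold the provisional figure and first get blinded histology at 24 hours for vehicle and the existing doses, concentrating on bronchiolar and alveolar duct regions. I will use the first run's lungs if they were fixed, and otherwise dose a small unlavaged cohort. Clean tissue at 10 µg sends me upward, while inflammatory foci put the limit below it.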